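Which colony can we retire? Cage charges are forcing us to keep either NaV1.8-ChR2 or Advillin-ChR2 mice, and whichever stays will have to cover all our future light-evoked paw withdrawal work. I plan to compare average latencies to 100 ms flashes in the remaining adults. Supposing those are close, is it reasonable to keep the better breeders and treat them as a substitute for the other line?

No, because these lines differ only modestly under pulses but sharply under slow ramps. NaV1.8-ChR2 mice withdraw early and consistently during ramps, whereas Advillin-ChR2 mice withdraw much later on some trials. That variation is mostly within each animal, and an average conceals it.

Alongside your pulses, give each mouse seven 15 s ramps through plexiglass, stopping the light at withdrawal. For both waveforms, compare per-mouse medians and coefficients of variation (standard deviation divided by mean). Expect NaV1.8-ChR2 to be steadier under ramps, and keep that colony if your future work needs repeatable ramp latencies.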